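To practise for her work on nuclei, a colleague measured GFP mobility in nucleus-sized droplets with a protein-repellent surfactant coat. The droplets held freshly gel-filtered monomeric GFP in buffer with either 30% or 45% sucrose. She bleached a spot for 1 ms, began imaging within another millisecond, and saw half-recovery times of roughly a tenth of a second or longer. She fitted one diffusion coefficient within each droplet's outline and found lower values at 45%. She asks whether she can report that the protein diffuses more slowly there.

Her reading is sound. A single coefficient can mislead when a few percent of molecules move slowly, bleach deeply and drag down the fit while the majority's mobility is unchanged. Whether free GFP behaves that way in nuclei varies between labs, so she should check when she moves to cells. These droplets, however, contain purified monomer in sugar solution, with nothing to hold a fraction back. Her bleach and delay are also negligible beside the recovery. She should keep the one-component fits, inspect the residuals as usual, and report the slowing with confidence intervals from independent preparations.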